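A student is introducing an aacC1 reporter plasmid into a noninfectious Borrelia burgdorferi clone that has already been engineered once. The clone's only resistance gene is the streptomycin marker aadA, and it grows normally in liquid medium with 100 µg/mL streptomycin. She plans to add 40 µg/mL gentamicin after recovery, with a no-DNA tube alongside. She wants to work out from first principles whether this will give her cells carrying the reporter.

Cells grow when the dose is below their minimum inhibitory concentration (MIC). Selection therefore requires:

parent's MIC ≤ dose < transformant's MIC.

For gentamicin, the left side is ordinarily about 20 µg/mL, while aacC1 puts the right side above several hundred. A resident PflgB-aphI kanamycin cassette can move the left side to about 80, requiring at least 80 µg/mL and a prior check of that parent.

This clone carries only aadA, which gives no appreciable gentamicin protection. The lower bound remains near 20, so 40 satisfies the inequality. She should proceed as planned.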